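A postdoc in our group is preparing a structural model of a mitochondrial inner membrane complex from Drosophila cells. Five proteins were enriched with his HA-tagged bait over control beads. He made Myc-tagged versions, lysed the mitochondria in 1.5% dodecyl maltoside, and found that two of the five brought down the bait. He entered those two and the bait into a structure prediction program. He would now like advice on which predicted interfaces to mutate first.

The interfaces are only as reliable as the list of chains, and he may have omitted three. A true subunit can co-precipitate in just one direction, perhaps because its tag is buried or the assembly separates during capture. A failed reverse pull-down gives him no reason to drop it. He should rebuild the list around native co-migration before designing mutants.

1. Solubilize crude membranes mildly and find conditions that give a sharp bait band on native PAGE. Run all five candidates alongside the bait and probe both tags. If the complex itself disintegrates on the gel, this approach cannot be used.

2. Include cells without the relevant tag for each antibody. Anti-HA alone can produce a high molecular weight band, making unrelated samples appear to share a complex.

3. For any absent candidate, blot for it and the bait across a detergent series, such as 1.5%, 0.5%, 0.15% and 0.05%. A subunit can be stripped away while the bait band stays sharp. Consider retagging only if the band never returns.

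4. Repeat the immunoprecipitations both ways with negative controls. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner.

5. Model every chain that reproducibly co-migrates and specifically co-precipitates in either direction. Mark co-migration alone as provisional. Mark co-precipitation alone, after the titration, as association.

6. For doubtful chains, knock down a known subunit and see whether the candidate's native band or abundance falls. Use native and denaturing blots, because a protein can leave the complex without being degraded.

The evidence for this approach is limited and labs disagree, notably about how much detergent causes losses, so his own series must guide him. A tightly bound client could also pass. With that caution, he can rerun the prediction and choose interfaces from the revised model.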